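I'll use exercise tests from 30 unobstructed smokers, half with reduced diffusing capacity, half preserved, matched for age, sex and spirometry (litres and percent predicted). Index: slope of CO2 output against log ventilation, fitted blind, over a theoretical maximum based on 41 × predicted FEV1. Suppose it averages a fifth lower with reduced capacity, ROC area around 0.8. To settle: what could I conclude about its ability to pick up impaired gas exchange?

Let's write the index as a fraction. On top we have the extra CO2 eliminated for each proportional rise in ventilation. Underneath we have a constant times predicted FEV1.

Could the bottom separate the groups by itself, through age, sex or size? To lower the index by a fifth, it would have to be 25% larger in the reduced-capacity group. But we matched FEV1 both in litres and as percent predicted, which effectively matches predicted FEV1 too. Small residual differences cannot supply 25%. If the exercise responses were alike, we would see similar indices and an ROC area near 0.5.

So the difference is on top. Poorly perfused or damaged alveoli waste ventilation and flatten that slope, which gives us a sensible link to reduced diffusing capacity, even though CO2 itself diffuses readily. Could overbreathing or stopping early imitate this? Both can lower the slope, but poor effort would have to cluster substantially in one group, and nothing here suggests that. Greater ventilatory drive and lower exercise capacity are also partly consequences of the impairment. Peak respiratory exchange ratio and end-tidal CO2 from the same tests would help us interpret them.

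We could conclude that the index shows moderate ability to pick up reduced diffusing capacity in unobstructed smokers, beyond what spirometry reveals. A randomly chosen affected smoker would score below an unaffected one about 80% of the time. With fifteen per group, the ROC interval is roughly 0.64 to 0.96, so this is real but preliminary evidence, and a diagnostic cutoff would need independent validation.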